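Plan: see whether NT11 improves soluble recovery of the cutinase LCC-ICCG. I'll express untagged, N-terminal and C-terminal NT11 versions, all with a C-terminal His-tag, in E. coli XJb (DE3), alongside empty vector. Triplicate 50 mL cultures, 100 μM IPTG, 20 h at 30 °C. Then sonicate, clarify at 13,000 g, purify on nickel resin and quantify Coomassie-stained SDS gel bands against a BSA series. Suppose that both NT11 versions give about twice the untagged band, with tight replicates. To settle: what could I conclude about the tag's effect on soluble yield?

A band in a nickel eluate measures protein that stayed soluble, bound the resin and was recovered. One concern is that NT11, particularly at the C-terminus near the enzyme's terminal disulfide, could disturb folding and give soluble but inactive material. To erase a twofold gain in functional enzyme, about half of the tagged protein would have to be inactive. That seems unlikely for an eleven-residue extension on a very stable fold that already tolerates a C-terminal His-tag, especially when the gain is the same at either end. Substantial misfolding would more probably send protein into the pellet. Activity is also a separate property from the soluble yield being measured.

The tag could instead alter the measurement. It adds roughly 1.4 kDa to a protein of about 29 kDa, so extra mass and dye binding might contribute around 5–10%, far short of a doubling. Differences in staining between BSA and the cutinase affect absolute amounts but largely cancel between constructs. Better His-tag exposure is also a poor explanation, since NT11 at the opposite end gives the same benefit. Saturated resin or bands would tend to shrink the difference.

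Cutinases can also make E. coli membranes leaky, so some enzyme may leave with the medium. Explaining the result that way would require at least half of the untagged enzyme to escape while both fusions were preferentially retained. All three carry the same catalytic domain, so there is little reason to expect such a disparity, although a sample of spent medium would show it.

The supported conclusion is that NT11 at either terminus roughly doubles the soluble, nickel-purifiable LCC-ICCG recovered per culture in this strain under these conditions, given equal processing and loading. The experiment does not distinguish greater expression or cell mass from a higher soluble fraction, and a claim of twice the active enzyme would need an activity assay.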